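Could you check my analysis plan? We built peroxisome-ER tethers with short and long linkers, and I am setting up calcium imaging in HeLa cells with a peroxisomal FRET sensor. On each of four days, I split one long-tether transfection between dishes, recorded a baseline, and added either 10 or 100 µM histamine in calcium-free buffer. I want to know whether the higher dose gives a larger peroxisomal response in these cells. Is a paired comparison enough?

Yes, go ahead with the paired comparison.

Extra controls become necessary when you compare linkers and attribute the result to spacing. A new linker can alter both delivery to peroxisomes and their position in the cell, even at equal expression. Native contacts can also conceal differences between constructs, which is why that comparison needs cells with and without ACBD5 depletion.

Each of your pairs, however, comes from one transfection with one construct. Both doses meet cells with the same distribution of targeting, position and native contacts, so you need neither knockdown nor localization matching.

For each cell, record the baseline ratio and the peak, then subtract baseline from peak to get the rise. Average the rises for each dose on each day, and subtract the low-dose mean from the high-dose mean. Report the mean of those four differences with its 95% confidence interval, which is the mean ± 3.18 × SD/2. Show the baselines and peaks alongside it, and describe the result as the effect of histamine dose in cells carrying this tether.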